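Dear colleague,

It is easy to blame a dead enzyme when DNA in a thick slice of fixed liver resists cutting by MboI. But the same enzyme works in slices about 10 µm thick, so the trouble is possibly its slow passage through the crosslinked tissue.

It is just as easy to declare a gene silent when the jaw of a whole mouse embryo fails to stain for its RNA. Fresh-frozen sections can show faint expression at that very age, perhaps because the probe has less tissue to cross. In each case, physically exposing the interior changes the answer. Keep that in mind for your thesis work.

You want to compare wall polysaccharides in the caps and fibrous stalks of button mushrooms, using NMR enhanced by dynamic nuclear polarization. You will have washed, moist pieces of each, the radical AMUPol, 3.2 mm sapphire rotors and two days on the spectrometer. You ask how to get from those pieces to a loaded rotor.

Your targets are also buried in a solid, and those that a reagent cannot approach tend to be undercounted. The radical has the journey that the enzyme and probe had, with hyphal walls in its way. If stalks admit it less readily, their weaker signals could pass for lower polysaccharide content.

Slicing may not suffice, because your obstacle is probably the packing within each wall. With mycelium, even prolonged mixing can produce no enhancement, while grinding in the radical solution produces about 30-fold. Only one species supports this, so verify it in your mushrooms. Make fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10), and grind 5 mg of each tissue in 50 µL for 10–15 minutes. Measure microwave on/off ratios at 99–105 ppm against merely mixed portions, and compare cap with stalk only once both walls are well enhanced.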